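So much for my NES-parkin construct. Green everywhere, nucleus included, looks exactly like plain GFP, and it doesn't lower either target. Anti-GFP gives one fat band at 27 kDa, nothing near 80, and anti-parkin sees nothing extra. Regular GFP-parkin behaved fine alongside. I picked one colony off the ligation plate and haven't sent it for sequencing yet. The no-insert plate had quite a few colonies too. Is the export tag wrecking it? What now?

The export tag is very unlikely to be the problem. You almost certainly picked empty GFP vector, given the 27 kDa band, the lack of extra parkin signal and the busy no-insert plate. A frameshift or stop just after GFP is the runner-up. Cleavage is less likely, since you'd usually see some full-length protein or a parkin fragment.

Digest that miniprep with the cloning enzymes alongside the parent vector, looking for the roughly 1.4 kb insert. If it's there, sequence it and check the frame through GFP, the NES and parkin. Meanwhile, screen 12 to 24 more colonies by PCR with one vector primer and one parkin primer, and send two or three positives for whole-plasmid sequencing before transfecting.

If they're all empty, recut the vector with two enzymes giving incompatible ends, dephosphorylate, gel-purify and ligate at a 3:1 molar ratio of insert to vector. Alternatively, add the NES to your working GFP-parkin by inverse PCR, followed by DpnI, phosphorylation and ligation. Keep it at the GFP end, since additions to parkin's C terminus can impair activity.

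The right clone should give a band near 80 kDa and dimmer nuclei, though probably not complete exclusion. Ordinary GFP-parkin is already largely cytoplasmic, so compare their nuclear to cytoplasmic ratios side by side. Match their expression too, since NES-parkin can be much less abundant and so look inactive. Then retest your targets' mRNA as well as protein, because a target that parkin only represses transcriptionally may stay up even with a working NES construct.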